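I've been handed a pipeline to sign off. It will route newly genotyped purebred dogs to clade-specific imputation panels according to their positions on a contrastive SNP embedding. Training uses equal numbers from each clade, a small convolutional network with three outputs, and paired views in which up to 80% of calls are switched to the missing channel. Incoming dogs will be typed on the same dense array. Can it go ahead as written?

Most reviewers would ask whether popular breeds will swamp the rest, but the clades are sampled equally.

I keep returning to the missing channel. It tells the network precisely where we interfered, and so certifies everything else as untouched. Given certified fragments of one original, a model can probably pair them through idiosyncrasies alone. It need never discover that two examples with different values can belong together.

The fragments here are a dog's unmasked calls, and the examples that belong together are members of a clade. Routing depends entirely on that second kind of likeness. Training could converge nicely while too many new dogs go to the wrong panel, and we would probably blame the panels for the poor imputation.

I can't vouch for the mechanism, but the practical point is firmer. With distinct breeds, masking is a poor replacement for unannounced one-allele changes, at about fourfold the held-out error. Pushing our 80% to 99% won't fix it.

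So I won't sign yet. I'll put flipping in as the main augmentation, with a rate drawn uniformly from near zero to 0.99 for every view in every batch. A chosen 0 or 2 goes to 1, and a chosen 1 goes either way equally. Masking follows as a supplement, with its own draw. Only training views are altered, so imputation still receives the real calls. Before release, I'll cross flipping and masking maxima of 0, 0.5 and 0.99 over several seeds, and compare how held-out dogs are routed.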